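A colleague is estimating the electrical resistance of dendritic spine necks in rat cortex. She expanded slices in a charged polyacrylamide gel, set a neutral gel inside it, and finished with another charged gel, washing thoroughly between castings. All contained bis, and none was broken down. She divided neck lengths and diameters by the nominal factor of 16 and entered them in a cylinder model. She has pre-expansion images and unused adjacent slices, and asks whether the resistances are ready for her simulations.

The estimates need validation first, and the main omission is a quench between castings. Some bis molecules enter a gel through just one of their two vinyl groups. The other stays tethered through any amount of washing and can be built into the next polymer. Such bridges are expected to restrain the networks, leaving expansion lower or less uniform than assumed.

This carries into the model. Resistance is R = 4ρL/(πd²), where ρ is cytoplasmic resistivity, L is neck length and d is diameter. Overstating a uniform expansion factor inflates R in the same proportion, while underestimating diameter alone by a tenth raises R by nearly a quarter.

She should image fresh slices, embed them in acrylamide/acrylate with about 0.075% bis, denature them, and let them reach roughly fourfold size in water. Next comes the crucial bath of 0.2% APS and 0.2% TEMED in water free of monomer, kept gently moving at 37 °C for 2.5 hours, in which radicals deactivate the tethered groups. A half-hour water wash at 37 °C and another at room temperature keep residual initiator from setting the following mixture.

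She can then label, re-expand and cast the neutral gel, which holds the specimen open during the ionic soak. That gel needs the same bath and washes for its own vinyls, followed by a fluorescence check. Only then should she infiltrate, set and swell the final gel.

Landmarks measured at every stage should replace the nominal 16 with the size ratio at final gelation times the subsequent swelling. Shrinkage during soaking points to weak stabilization. Weak final swelling points to bridged networks, too much cross-linker or poor acrylate. She should try quenching before lowering bis, which can destabilize gels.

How much quenching helps is unsettled, and some recipes succeed without it. Registered before and after images of treated and untreated neighbors will show whether scale, distortion and neck continuity differ. She should then recalculate R from intact, well-resolved necks using measured factors.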